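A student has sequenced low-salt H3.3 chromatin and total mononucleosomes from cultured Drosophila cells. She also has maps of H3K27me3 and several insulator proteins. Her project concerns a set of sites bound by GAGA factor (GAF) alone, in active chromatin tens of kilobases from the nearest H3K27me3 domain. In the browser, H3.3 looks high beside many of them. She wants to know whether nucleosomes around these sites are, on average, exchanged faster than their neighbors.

Begin with how the reads arise. In a simple model, a position has occupancy N, and a fraction f of its nucleosomes carry H3.3. If recovery is comparable between positions, the signal H is proportional to Nf.

Let nucleosomes be replaced at rate k, with each replacement carrying H3.3 with probability p. Let replication dilute the variant at rate g. Then df/dt = kp − kf − gf, and at steady state f = pk/(k + g).

It follows that H/N rises with k, provided that p and recovery stay similar. It also follows that a slowly replaced position could give a peak if it strongly favored H3.3. This is one untested explanation for dCTCF-bound H3K27me3 boundaries in fly cells, where low-salt H3.3 peaks although metabolic labeling shows locally reduced turnover.

The student's sites, however, are GAF sites far from any such boundary. At GAF sites, H3.3 and labeled new histones rise together, so she can use the ordinary analysis.

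1. Center the profiles on the GAF summits, so that narrow features line up.
2. Scale both libraries for sequencing depth, and average each across sites in matching bins.
3. Divide H3.3 by the mononucleosome signal to approximate H/N, leaving out bins with almost no coverage.
4. Calculate E = (H/N at the peak)/(H/N in the flanks), so that constant scale factors cancel.
5. Repeat the calculation for each replicate to see whether the enrichment is reproducible.

If E is consistently above one, she can report H3.3 enrichment consistent with faster average exchange around these sites. E is not a fold change in rate, because f levels off as k grows and salt extraction does not recover all chromatin equally. Her question asks only for the direction, and for this class of site H3.3 supplies it.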